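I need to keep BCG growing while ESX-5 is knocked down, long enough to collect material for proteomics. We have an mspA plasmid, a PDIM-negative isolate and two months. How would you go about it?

I'd put mspA into your existing knockdown, since increased permeability can bypass the need for ESX-5. PDIM loss can too, but two months is too tight to rebuild the knockdown in that isolate. Use it if it already carries the construct.

Electroporate now, keep ESX-5 expressed, and select on 7H9-OADC agar to avoid malachite green. Expand and deplete in homemade 7H9 with iron but no copper or zinc, since either can stall an ESX-5 knockdown carrying MspA, even unrepressed. BCG may tolerate them, so check a standard 7H9 flask alongside. Allow four weeks for colonies, two to three for expansion and one for depletion.

That leaves no slack, so meanwhile grow the plain knockdown unrepressed, split at OD 0.1 to 0.2, repress half and harvest before growth slows, piloting days 3, 5 and 7. Confirm depletion by blot and freeze these as your fallback.

Collect triplicate 50 mL cultures with matched unrepressed controls in the same medium. For secreted proteins, wash into albumin-free medium for the last 48 hours, or albumin will swamp the spectra.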